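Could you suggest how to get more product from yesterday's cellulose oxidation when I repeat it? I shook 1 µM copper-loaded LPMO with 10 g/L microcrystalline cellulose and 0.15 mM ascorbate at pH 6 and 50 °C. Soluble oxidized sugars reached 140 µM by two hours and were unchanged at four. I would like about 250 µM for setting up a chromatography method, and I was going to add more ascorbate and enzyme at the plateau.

Go ahead with both additions. The time to hesitate is when a reaction stops with far less product than its ascorbate could support, such as a few hundred micromolar from 1 mM. In that case, the enzyme may have died with reductant to spare, and adding more reductant can harm its replacement.

You started with only 150 µM ascorbate. At about one ascorbate per cleavage, 140 divided by 150 means that your soluble products account for over 90% of the supply. Oxidized sites on the solid and side reactions can easily explain the rest. Your reductant is spent, and new enzyme would have nothing to drive it.

At two hours, add another 0.15 mM freshly dissolved ascorbate and 1 µM enzyme, using concentrated stocks to keep the volume small. Continue shaking, and measure filtered samples two and four hours later. The two ascorbate doses together can support about 300 µM product at most, so your target is plausible, although side reactions could make a third dose necessary.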